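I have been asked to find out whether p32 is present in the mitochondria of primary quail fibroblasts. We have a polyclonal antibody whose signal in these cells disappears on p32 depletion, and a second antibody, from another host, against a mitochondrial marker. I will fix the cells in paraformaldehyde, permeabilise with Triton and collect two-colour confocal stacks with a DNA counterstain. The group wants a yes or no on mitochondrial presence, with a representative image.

The protein's name makes me pause, because one polyclonal p32 antibody stains an overexpressed, truncated GFP fusion in the cytoplasm and nucleoplasm while missing its nuclear puncta. Nobody knows why. That matters when a conclusion rests on puncta being unstained. For such a claim I would have to try my own antibody and protocol on puncta marked by fluorescent p32.

My question, though, is only whether there is p32 in mitochondria. Specific signal on those organelles answers it, and an unseen nuclear pool could not undo that answer. Ordinary colocalisation will do.

1. I will grow untreated and p32-depleted cells on matching coverslips and process them together with our usual protocol.
2. I will stain for p32 and the mitochondrial marker, using secondaries with well-separated spectra, and add the DNA stain.
3. I will include coverslips without primary antibodies to judge background, and singly stained ones to check bleed-through and secondary cross-reaction.
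4. I will acquire the channels sequentially, below saturation, with the same settings for every sample. I will choose fields by the marker channel so that the p32 signal does not steer my selection.
5. I will outline mitochondria from the marker and compare p32 intensity inside those outlines with the neighbouring cytoplasm. I will use single optical sections, since projections can superimpose unrelated structures.
6. I will confirm that the mitochondrial signal falls in the depleted cells and that the pattern holds in independent preparations.

If specific staining follows the marker, I will write that p32 is present in mitochondria and show both channels beside the merge. That sentence makes no claim about other compartments. I need no fusion construct for this job, so I am going ahead with the standard double stain.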